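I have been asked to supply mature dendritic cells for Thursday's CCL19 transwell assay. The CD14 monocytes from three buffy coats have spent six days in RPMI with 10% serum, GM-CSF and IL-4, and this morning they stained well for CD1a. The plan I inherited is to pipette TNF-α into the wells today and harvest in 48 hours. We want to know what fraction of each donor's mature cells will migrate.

Those wells still contain IL-4, and TNF-α is my only maturation stimulus. IL-4 holds back the CCR7 that TNF-α induces, so following the plan could cost me up to nearly half of the migration. Replacing half the medium is unlikely to help enough, since even 1 ng/mL is inhibitory.

I will collect all the cells, floaters included, spin them down and wash them three times in plenty of cytokine-free RPMI. They will then get 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. They stay viable and keep their identity that long without IL-4.

On Thursday I will stain CCR7 and CD25 with CD83, since CD83 alone could falsely reassure me. Migration will run for five hours through 8 µm pores toward 500 ng/mL CCL19, and I will subtract each condition's medium-only count.

The evidence comes from one laboratory and donors vary, so I will also mature a portion from each donor with IL-4 and keep an immature control.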